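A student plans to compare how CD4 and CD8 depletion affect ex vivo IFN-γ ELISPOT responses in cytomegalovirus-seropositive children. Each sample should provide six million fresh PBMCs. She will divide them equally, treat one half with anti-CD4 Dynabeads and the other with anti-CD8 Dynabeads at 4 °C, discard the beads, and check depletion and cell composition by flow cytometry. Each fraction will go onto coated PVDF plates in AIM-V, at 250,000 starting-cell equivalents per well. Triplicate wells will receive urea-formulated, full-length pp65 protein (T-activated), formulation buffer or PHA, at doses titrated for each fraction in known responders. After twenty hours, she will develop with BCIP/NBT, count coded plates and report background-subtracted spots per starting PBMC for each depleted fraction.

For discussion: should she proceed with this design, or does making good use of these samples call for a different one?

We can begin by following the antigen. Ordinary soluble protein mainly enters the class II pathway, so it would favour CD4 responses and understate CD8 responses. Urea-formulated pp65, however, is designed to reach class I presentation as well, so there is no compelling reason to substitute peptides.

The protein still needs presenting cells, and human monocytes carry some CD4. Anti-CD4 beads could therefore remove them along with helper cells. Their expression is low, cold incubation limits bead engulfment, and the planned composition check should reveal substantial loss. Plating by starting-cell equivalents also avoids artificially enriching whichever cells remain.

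Next we should ask whether discarding the beads wastes scarce blood. She throws away the CD8 cells from one half and the CD4 cells from the other. Could she instead perform one anti-CD8 separation and assay both the bound and unbound cells?

The fact that settles this is that her antigen is full-length protein. Peptides can load onto HLA molecules on the T cells themselves, but pp65 has to be taken up and processed, even when formulated with urea. Bead-bound CD8 cells would have left nearly all their monocytes and dendritic cells behind, so a child with a good CD8 response could appear to have little or none. Reciprocal depletion keeps each subset with the other unbound cells, and her titrations in known responders will confirm that both fractions respond to the protein.

Nor is there a shortage to solve. Three conditions in triplicate at 250,000 equivalents use 2.25 million from each half, leaving 750,000 for flow cytometry and pipetting losses. Both halves come from the same sample, so she can compare the responses remaining after each depletion directly, which is what she intends to report.

She should proceed as written, dividing the six million PBMCs equally, discarding the beads and testing each depleted fraction at its titrated dose.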